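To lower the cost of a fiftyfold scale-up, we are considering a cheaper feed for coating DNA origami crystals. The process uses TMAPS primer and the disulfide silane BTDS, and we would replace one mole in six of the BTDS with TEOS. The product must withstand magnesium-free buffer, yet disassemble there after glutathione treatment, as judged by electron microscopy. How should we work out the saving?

Cost per usable crystal equals batch cost divided by the number that meet specification. A cheaper feed therefore saves money only if the crystals still open.

Each BTDS molecule carries two silicon atoms, so the proposed blend draws ten of every eleven from BTDS. That suggests a slight loss of degradability. In fact, this ratio gives origami crystals a coating that glutathione fails to dissolve, putting the whole batch at risk. Other labs' results with blends are not uniform, so measure the usable yield at small scale.

Two requirements imply two treatments. Coat with the blend and with BTDS alone at identical dose and duration, then hold portions for three hours with or without fresh 10 mM glutathione. Residual silica can disguise lost protection, so wash and allow three hours in magnesium-free Tris-acetate-EDTA before imaging against bare crystals. Survival of the untreated portion establishes protection, and collapse of the treated portion establishes opening.

Credit a saving only to a blend that achieves both. Until one does, budget the scale-up for TMAPS and BTDS with no TEOS.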